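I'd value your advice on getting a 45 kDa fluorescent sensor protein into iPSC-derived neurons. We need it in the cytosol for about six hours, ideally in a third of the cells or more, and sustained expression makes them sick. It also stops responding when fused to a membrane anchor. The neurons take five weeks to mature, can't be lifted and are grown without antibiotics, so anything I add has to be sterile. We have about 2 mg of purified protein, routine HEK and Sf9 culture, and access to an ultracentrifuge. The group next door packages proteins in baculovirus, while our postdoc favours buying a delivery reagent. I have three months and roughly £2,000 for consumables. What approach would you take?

I'd try sensor mRNA, provided the sensor is fully genetically encoded. It gives temporary, untethered cytosolic expression. Buy capped, modified mRNA, budgeting about half your money, and test 25, 50 and 100 ng per 96-well with MessengerMAX. Restore saved conditioned medium after four hours, then check response, percentage positive and health over three days. Expression can last days, so use the lowest workable dose.

If that still sickens them, try your protein, sterilised through a low-binding 0.22 µm filter, with a protein delivery reagent. Look for diffuse, responsive signal, as puncta suggest endosomal trapping. Baculovirus comes last because it needs releasable cargo and more development. Filtering the concentrated virus can also sharply cut delivery of untethered protein, so you'd filter before concentrating, work aseptically, and check each batch for contamination and delivery.

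Start staggered neuron batches now, and check the reagents in HEK cells while they mature.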